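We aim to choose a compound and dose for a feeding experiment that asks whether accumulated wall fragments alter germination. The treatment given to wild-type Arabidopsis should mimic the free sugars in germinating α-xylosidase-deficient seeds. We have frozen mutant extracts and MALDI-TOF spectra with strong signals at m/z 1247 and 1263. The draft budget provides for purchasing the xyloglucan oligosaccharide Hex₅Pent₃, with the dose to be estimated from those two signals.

Before ordering anything, we will establish what 1263 represents by high-resolution negative-mode LC-MS/MS. Free xyloglucan oligosaccharides can be substantially oxidized in these seeds, and routine MALDI-TOF merges the oxidized sodium adduct with the unmodified potassium adduct. Summing the pair as one sugar could lead us to feed too much of it while omitting a major product.

We will extract the deprotonated ions at 1223.394 and 1239.389. Because neither carries a metal, their 15.995 Da separation indicates oxygen. We will then fragment the heavier ion. A product at 1103, reflecting a cross-ring loss of 136 Da instead of 120 Da, will place that oxygen on the reducing-end hexose. An unmodified standard processed beside fresh tissue will test whether our preparation introduces it.

Doses will be calculated for each form from its own standard, since the oxidized sugar may respond more strongly in negative mode. If oxidation is confirmed, we will seek to purify that form for a separate treatment. Its biological role is unknown, so conclusions from feeding the purchased sugar will apply only to the unmodified compound.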